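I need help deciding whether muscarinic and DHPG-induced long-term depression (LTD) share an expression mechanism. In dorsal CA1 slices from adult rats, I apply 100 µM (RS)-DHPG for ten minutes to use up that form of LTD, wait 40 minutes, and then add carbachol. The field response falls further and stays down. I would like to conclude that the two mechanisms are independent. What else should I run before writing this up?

Your argument requires saturated DHPG-induced LTD, and 100 µM leaves roughly half of it unused. Carbachol could therefore add depression through the very same mechanism.

First compare 1 and 3 mM DHPG in separate slices, since the plateau's position rests on little evidence. Check that fibre volleys hold steady and that blocking mGlu1 and mGlu5 together prevents the effect. If the concentrations agree, repeat your experiment at 1 mM, alongside controls receiving a second DHPG application. Extra depression from carbachol supports separate mechanisms only if more DHPG adds none.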